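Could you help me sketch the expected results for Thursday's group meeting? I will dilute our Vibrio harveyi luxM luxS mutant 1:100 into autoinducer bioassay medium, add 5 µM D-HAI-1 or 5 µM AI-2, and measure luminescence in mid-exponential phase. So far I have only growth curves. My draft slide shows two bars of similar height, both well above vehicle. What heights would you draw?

First work out which signals will be present when you read. Your strain still makes CAI-1, but mainly near stationary phase, so HAI-1 will act almost alone while the empty receptors keep phosphorylating the shared relay and holding light down. Draw its bar at about 0.1% of AI-2, on a log axis. Bright overnight HAI-1 responses may include help from CAI-1. Also test 0.1 µM AI-2 with and without 0.1 µM HAI-1, expecting roughly a doubling. Results differ between labs, so check the ratio by reading a pilot plate early and late.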